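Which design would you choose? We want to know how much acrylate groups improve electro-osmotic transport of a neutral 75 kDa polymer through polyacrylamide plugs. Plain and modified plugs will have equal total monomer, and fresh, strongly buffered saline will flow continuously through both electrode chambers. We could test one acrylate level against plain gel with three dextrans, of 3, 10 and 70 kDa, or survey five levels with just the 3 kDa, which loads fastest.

Most people would ask about pH drift from electrolysis, but your continuously renewed buffer deals with that.

I'd look harder at the survey's reliance on a light probe to score materials meant for a heavy load. An ingredient added to change the driving force may also change the openings in a network. A probe that slips through easily can register the first change and largely miss the second, which may matter greatly to something bigger.

For you, acrylate supplies charge but may also swell the mesh. If that frees your polymer, the survey would make the modification look less useful than it is, and you might add more than you need.

The grounds for suspicion come from gelatin. Even at 2% polymer, moving from 3 to 70 kDa dextran can cut mobility in half, whereas with polyacrylate in the recipe it can add half. A fourfold benefit then becomes about twelvefold. Pore structure is the probable reason, but labs don't all agree on the effect, and polyacrylamide could differ in both size and direction.

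So choose the three dextrans. Use at least three plugs for every gel and tracer pairing. Measure each plug's resistance to calculate its field, track the front for equal periods with power on and off, and divide the speed difference by that field. Then compare the modified-to-plain ratio across sizes. If it is constant within error, the quick tracer serves for that pair of recipes. If it shifts, judge the acrylate by the 70 kDa value.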